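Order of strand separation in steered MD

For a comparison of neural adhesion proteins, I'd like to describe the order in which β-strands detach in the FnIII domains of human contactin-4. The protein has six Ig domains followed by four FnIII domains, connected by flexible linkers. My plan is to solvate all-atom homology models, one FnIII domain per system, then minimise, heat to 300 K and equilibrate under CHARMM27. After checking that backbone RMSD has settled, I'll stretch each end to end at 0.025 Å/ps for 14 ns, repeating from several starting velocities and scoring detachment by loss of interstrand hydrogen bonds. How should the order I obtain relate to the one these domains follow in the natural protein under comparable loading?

The order you obtain should be essentially the one each domain follows in the intact protein under comparable loading. FnIII domains fold independently, and in a tandem chain the force enters each through its N- and C-termini, just as in your simulations. Which strands detach first depends mainly on that geometry and on the domain's own hydrogen bonds and core packing. Your pull adds 350 Å, roughly enough to extend a domain of about 100 residues completely, so you should see the whole sequence.

Could leaving out the neighbours change it? They would have to redirect the force or hold particular strands in place, for example through a shared β-sheet or a large interface that survives under tension. With flexible linkers, the domains can rotate and line up along the pulling axis, and weak contacts between them should give way well before the sheets rupture. The rest of the chain then acts mainly as an extra spring in series. That affects when a domain yields and the shape of the force trace, but gives little reason for its strands to leave in a different order.

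Treating the domains separately is therefore sound for your comparison. Expect separation to begin at the load-bearing terminal strands, with A (often followed by B) or G leaving first and the central strands persisting longer. Your repeats may show more than one route, so report the dominant order and the frequency of alternatives for each domain. That is your prediction for the same domain in full-length contactin-4 at a comparable pulling rate.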